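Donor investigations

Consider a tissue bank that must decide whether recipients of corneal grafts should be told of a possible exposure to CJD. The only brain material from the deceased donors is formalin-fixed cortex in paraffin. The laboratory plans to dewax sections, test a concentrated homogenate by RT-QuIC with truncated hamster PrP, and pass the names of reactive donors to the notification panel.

A false positive here can burden healthy recipients for life, and heavy loading creates that risk. In one assay of this kind, and possibly others, certain uninfected brains react at 10⁻² to 10⁻³ tissue with signals overlapping those of CJD.

The first safeguard is clean sectioning. Each block is defaced with a new blade and sampled with a second. A suspect donor's block is recut in the same manner, because repeat reactions from one homogenate cannot distinguish infection from carry-over.

The second safeguard is a working dilution chosen from controls. Known positives and dozens of negatives, matched for formic acid treatment, are titrated from 10⁻² to 10⁻⁸. The best separation determines the choice, with 10⁻⁴ as the starting point. Both dilution and threshold are then checked on independent samples.

Some weak cases escape detection at 10⁻⁴, so reactivity found only at an unvalidated higher concentration needs a second method. The laboratory should give the panel its calls at the validated dilution, and list those other donors as unresolved while it arranges confirmation.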